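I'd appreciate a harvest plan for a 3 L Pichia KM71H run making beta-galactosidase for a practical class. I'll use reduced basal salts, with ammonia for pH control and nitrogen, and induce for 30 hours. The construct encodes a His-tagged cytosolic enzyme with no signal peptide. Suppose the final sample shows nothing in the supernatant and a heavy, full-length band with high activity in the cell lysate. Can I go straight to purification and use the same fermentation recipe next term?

Keep the cell pellet, because that is where your enzyme will be. A cytosolic protein without a signal peptide is not sent into the medium, so a blank supernatant is the expected result.

An empty supernatant deserves investigation when the product is supposed to be secreted. AMA1 from this strain, grown with ammonia as its only nitrogen supply, can accumulate in the broth and then be completely degraded before harvest. That situation calls for sampling every few hours and, if the band vanishes, a controlled trial of ammonium chloride. In your case, abundant, active, full-length enzyme in the cells would account for the product directly.

Chill the culture, centrifuge it and wash the cells in cold buffer. Break them with glass beads or a high-pressure homogenizer, using your usual EDTA-free protease inhibitors. Clarify the lysate, load it on a nickel column, wash, and elute with imidazole. Pool the fractions by activity and purity on a gel. With the readings you describe, go ahead with purification and reuse the recipe next term.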